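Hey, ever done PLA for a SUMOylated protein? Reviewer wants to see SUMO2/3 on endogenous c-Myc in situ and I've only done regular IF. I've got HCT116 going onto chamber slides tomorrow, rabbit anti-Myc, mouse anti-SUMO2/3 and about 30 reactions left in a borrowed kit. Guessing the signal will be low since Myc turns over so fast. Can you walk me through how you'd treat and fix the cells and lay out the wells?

I'd give 10 µM MG132 for four hours before fixing, since SUMOylated Myc is cleared quickly by the proteasome. Keep DMSO wells too, as they show the basal state. Seed for 50 to 70% confluence at fixation, roughly 20,000 to 30,000 cells per well of an eight-well slide two days ahead, on poly-L-lysine so they stay put.

Rinse with PBS, fix in 4% formaldehyde for 15 minutes at room temperature, and permeabilize in 0.3% Triton for ten. Titrate both antibodies by ordinary IF first, which costs no kit, and pick dilutions giving clean nuclear staining.

For the eight wells, use both antibodies on DMSO, MG132, MG132 plus the SUMO E1 inhibitor TAK-981 (1 µM, started an hour or two earlier), and MG132 after 48 hours of MYC siRNA. Add each primary alone on MG132 cells, a Myc/MAX positive control if you have mouse anti-MAX, and an ordinary IF well to confirm knockdown. That's seven reactions, so three independent runs leave nine spare. The inhibitor and knockdown are the controls that will persuade the reviewer.

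Block with the kit solution and incubate primaries overnight at 4°C. For Duolink, it's then probes for an hour, ligation for 30 minutes and amplification for 100 minutes, all at 37°C in a humid box. Use buffer A between steps and buffer B at the end, and never let wells dry. One 40 µL reaction covers about a square centimetre, so remove the chambers and ring the wells with a hydrophobic pen.

Take z-stacks at fixed settings and count dots in at least 100 nuclei per condition. A few per nucleus is fine if the controls are clearly lower. If dots merge or controls are high, dilute the primaries. PLA also picks up SUMOylated neighbours of Myc, so call it proximity and pair it with a denaturing Myc IP blotted for SUMO2/3, which is also your fallback.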